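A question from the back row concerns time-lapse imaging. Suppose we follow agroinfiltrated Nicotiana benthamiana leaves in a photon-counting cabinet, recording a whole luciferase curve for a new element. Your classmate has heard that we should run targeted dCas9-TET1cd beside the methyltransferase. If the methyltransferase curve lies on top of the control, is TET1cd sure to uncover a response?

No. In these leaves, a reporter with no noticeable methyltransferase response can dim markedly under TET1cd, but that contrast is known for just one methylation-activated Arabidopsis element. Treat your new element's starting methylation as unknown. Extra time points cannot tell you what removing methylation would do, so overlapping curves leave the question open.

Guide choice can decide whether anything shows. Load the cabinet with both enzyme treatments, test a central guide and each end guide separately, and compare every TET1cd curve with its dead-enzyme and scrambled-guide controls.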